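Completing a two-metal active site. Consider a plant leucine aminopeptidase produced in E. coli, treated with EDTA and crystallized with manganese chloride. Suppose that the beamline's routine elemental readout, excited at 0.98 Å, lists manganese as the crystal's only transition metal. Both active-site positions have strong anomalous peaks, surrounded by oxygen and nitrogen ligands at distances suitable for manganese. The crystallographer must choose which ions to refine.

An added metal is not always the bound one. The acidic leucine aminopeptidase of Trypanosoma brucei, given only zinc after EDTA, can hold what is most likely manganese. Further testing is needed when the fluorescence spectrum lacks the added metal or reveals a competitor. Neither applies here. A 0.98 Å beam excites zinc as well, so zinc would have had the chance to show itself, yet only the added manganese appears. The peaks and geometry agree with it. Datasets on either side of the zinc edge are unnecessary, and both sites should be refined as manganese.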